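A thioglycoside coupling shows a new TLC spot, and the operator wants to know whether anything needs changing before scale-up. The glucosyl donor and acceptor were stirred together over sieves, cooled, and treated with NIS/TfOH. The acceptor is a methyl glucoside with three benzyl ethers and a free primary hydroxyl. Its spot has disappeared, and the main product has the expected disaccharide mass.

Such a TLC pattern arises when the promoter activates the donor's sulfur and the alcohol captures the resulting intermediate. Acceptor can also vanish unproductively when it carries a thioester, such as an S-acetyl linker, which the promoter probably attacks. That situation calls for activating the donor alone first.

This acceptor has only benzyl ethers and a methyl glycoside, so it offers no competing sulfur. Keep the premixed procedure. Dry both partners together, cool, add NIS and catalytic TfOH, and quench when TLC shows completion. Purify and characterize the product as usual.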